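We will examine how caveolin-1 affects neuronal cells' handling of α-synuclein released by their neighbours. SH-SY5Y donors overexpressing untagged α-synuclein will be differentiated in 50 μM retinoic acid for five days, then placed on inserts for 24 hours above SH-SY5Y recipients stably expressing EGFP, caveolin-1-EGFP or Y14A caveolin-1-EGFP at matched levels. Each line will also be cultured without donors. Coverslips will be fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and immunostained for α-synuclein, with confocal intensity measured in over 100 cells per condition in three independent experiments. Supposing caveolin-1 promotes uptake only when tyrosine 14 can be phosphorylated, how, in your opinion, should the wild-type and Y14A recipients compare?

The antibody will see the recipients' own α-synuclein as well as anything they take up, so I first ask whether caveolin-1 could simply change the endogenous level. It might, but each line has its own no-donor control. Subtracting that removes baseline differences, along with any steady EGFP bleed-through.

Next I think about what travels with the donors. Retinoic acid is lipophilic, and after five days at 50 μM some will remain in the cells and insert and could reach the recipients. The no-donor wells would not capture its effect on endogenous α-synuclein. Still, washing and fresh medium should dilute it considerably, the exposure lasts only a day, and all three lines receive the same carryover. To distort the comparison, it would need to induce α-synuclein very differently in lines differing by one caveolin residue. That seems unlikely, although similarly treated donors without overexpression would check it.

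Then there are the fixative and detergent. Paraformaldehyde retains small, soluble α-synuclein imperfectly, and Triton can wash some away, favouring vesicular or aggregated material. I would expect that to reduce the absolute signal. To erase or reverse the difference, the Y14A cells would have to retain a much larger fraction of what they took up, and I see no good reason for that with identical processing and matched caveolin expression.

Under the stated supposition, I expect wild-type caveolin-1 recipients to show the larger donor-dependent increase in intracellular α-synuclein. Y14A recipients should sit near the EGFP control, still showing some increase through other uptake routes, or slightly below it if the mutant interferes with endogenous caveolin-1. I would compare the lines after subtracting each one's own no-donor signal.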